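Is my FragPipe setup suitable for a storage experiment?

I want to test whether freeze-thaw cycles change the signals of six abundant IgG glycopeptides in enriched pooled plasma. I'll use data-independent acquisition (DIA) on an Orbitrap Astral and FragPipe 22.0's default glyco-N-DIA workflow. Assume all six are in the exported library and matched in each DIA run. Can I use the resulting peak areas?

Yes. That workflow causes trouble when you want broad coverage, because nearly half of the identified plasma glycopeptides never enter its library. Your six are in the library and matched in your runs, so the loss does not touch them, and abundant matched glycopeptides quantify reproducibly.

Process every sample with the same library and settings, check the integration boundaries, and divide each target's area by its mean area in the control aliquots. Compare those ratios across freeze-thaw cycles using replicate aliquots, and report the results for your six targets.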